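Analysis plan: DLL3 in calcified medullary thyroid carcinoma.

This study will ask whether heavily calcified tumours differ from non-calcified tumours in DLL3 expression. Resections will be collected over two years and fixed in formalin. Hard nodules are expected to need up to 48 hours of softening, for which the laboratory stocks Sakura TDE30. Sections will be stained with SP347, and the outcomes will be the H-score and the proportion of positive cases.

Use Kristensen solution for the hard nodules, and verify the process on split controls before scoring any case. The solution is a 1:1 mixture of 8 N formic acid and 1 N sodium formate, at pH 2.2, and it brings no detectable loss of DLL3 staining in cell blocks over 24–48 hours.

Rationale. Only the calcified group will meet acid, so a processing effect would look like biology. In formalin-fixed blocks of small cell lung cancer lines, 24–48 hours in TDE30 weakens the true granular cytoplasmic signal. Counting only surviving positives is no safeguard, because the same exposure can give negative cells membranous staining. That effect is much less secure, being seen in A549 alone and not measured. Neither can be assumed to carry over to thyroid tissue, which is why we will test directly.

Verification will have four steps.

1. Known negative and low-positive tissues will be fixed for 24 hours in formalin. Cytolyt will not be substituted, since it lowers DLL3 staining.
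2. Each will be divided, with one half left undecalcified and the other taken through the study protocol for the 48-hour maximum.
3. Both halves will be stained with SP347 and a negative reagent control.
4. Pattern and intensity will be compared. Staining that appears in the negative tissue will signify false positives, and a matching reagent control will point to detection background. Reduced staining in the low-positive tissue will mark weak and negative results as unreliable.

Contingencies. If the laboratory wishes to keep TDE30 and prolonged exposure fails, we will try 1–2 hours and repeat the verification, as short exposure is not proven harmless. Should any nodule receive a protocol that creates false staining, our first approach will be to record membranous-only results as indeterminate and restain an undecalcified part of the tumour. They will not be counted as negative, because genuine DLL3 can be membranous. Other nodules from that protocol could still be under-scored.

Decision rule. Undecalcified tumours will be scored as usual, as will nodules whose process leaves both controls unchanged. Otherwise, we will hold membranous-only, weak and negative results and defer the group comparison until better-preserved blocks are available.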